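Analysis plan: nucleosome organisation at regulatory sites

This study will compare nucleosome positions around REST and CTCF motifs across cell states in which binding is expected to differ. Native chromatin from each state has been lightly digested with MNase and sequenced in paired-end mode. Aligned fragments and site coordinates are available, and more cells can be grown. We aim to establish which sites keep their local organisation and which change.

MNase removes exposed DNA and spares stretches shielded by protein, whether histone or otherwise. Light digestion leaves linker on many nucleosomes, while bound REST and CTCF sites can yield fragments near 122–137 bp, sometimes reaching core length. Treating all 130–200 bp fragments as nucleosomes could thus misreport altered binding as remodelling. Size separation is the decisive step.

1. We will provisionally define flanking nucleosomes as 162–188 bp and central signal as 122–137 bp. We accept losing the 138–161 bp reads, including those of canonical 147 bp length.

2. In the state with strongest binding, we will plot each fragment's length against its midpoint's distance from the motif. The nucleosome minimum will sit above the central cluster while preserving the flanks. Whole-genome histograms are too dominated by other loci to guide this.

3. The final windows will be shared by all comparably digested samples. Each class will be counted as midpoints in 10 bp bins, smoothed over three bins and divided by its mean across the region, yielding relative positioning only.

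4. We will verify that bound sites show short fragments peaking centrally and long fragments forming arrays around a gap. We will not call that gap nucleosome-free, since our cutoff could hide fragile nucleosomes, particularly at CTCF sites.

5. Sites will be clustered once, by central signal in the bound state. Both classes will be displayed for these clusters in every state to expose subsets obscured by averaging.

6. Claims about particle identity or factor loss will await factor ChIP in every state and H3 ChIP after light and heavier digestion. Digestion-sensitive central H3 would suggest fragile nucleosomes. Arrays alone will not count as evidence of binding.

The starting windows rest on one protocol and cell line, and other laboratories' findings are mixed. Step 2 will test whether they apply here and will be repeated if digestion or fixation changes.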